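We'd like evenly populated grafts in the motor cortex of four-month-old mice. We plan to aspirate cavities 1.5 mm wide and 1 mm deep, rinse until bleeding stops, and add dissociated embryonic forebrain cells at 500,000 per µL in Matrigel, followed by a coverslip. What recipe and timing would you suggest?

You must decide how strongly to make something solidify, when solidity isn't the final goal. Performance often peaks before firmness does. Some light-cured peptide materials can polymerise less well if first made to gel, probably because their molecules are then badly aligned for curing.

Your equivalent would be raising Matrigel to the recommended 3–4 mg/mL or beyond. Ratios of 1:2 or 1:3 with medium can leave inconsistent grafts and gaps, which you might blame on your surgery.

Start with one part Matrigel to four parts cold medium, roughly 2 mg/mL, which can be enough in a packed cavity. Deliver about 1.8 µL, top up as it absorbs, and allow 10–30 minutes to set. Since outcomes vary by lab, confirm against 1:3 and 1:5, comparing area, evenness and gaps at two weeks.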